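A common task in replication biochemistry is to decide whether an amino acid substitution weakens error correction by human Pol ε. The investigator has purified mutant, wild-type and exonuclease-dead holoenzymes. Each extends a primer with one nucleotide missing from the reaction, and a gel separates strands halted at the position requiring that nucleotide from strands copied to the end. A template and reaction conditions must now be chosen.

The identity of the test base is the critical choice. Although proofreading might be expected to block passage at any base, C is an exception. Deprived of dGTP and given the other dNTPs at 200 µM, wild-type enzyme incorporates mainly A and bypasses C about as efficiently as exonuclease-dead enzyme. A defective mutant can thus appear sound.

Proofreading is better revealed by a unique A, G or T, with its complementary nucleotide withheld. Keep the other three at 200 µM, because physiological concentrations can conceal the contrast. Normalise the enzymes by synthesis with four dNTPs, and provide primer-template in several-hundredfold excess to discourage rebinding. Withdraw samples at one-minute intervals over four minutes at 37 °C, then calculate:

Percent bypass = 100 × full-length / (full-length + stalled)

Unextended primer is excluded. Constant values are averaged, whereas rising values require less enzyme or time. The result ranks enzymes but gives no cellular mutation rate.

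Evidence for these base preferences is limited and varies between laboratories. Test every new template with both control enzymes before interpreting a mutant.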